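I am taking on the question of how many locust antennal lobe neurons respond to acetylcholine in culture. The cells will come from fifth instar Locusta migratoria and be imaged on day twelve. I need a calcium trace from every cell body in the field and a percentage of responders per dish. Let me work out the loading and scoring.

The usual route would be to copy a bee protocol, dye included, and score flat traces as nonresponders, but that could count indicator failure as biology. Several standard AM dyes give very little workable cytosolic signal in cultured neurons from this species. Perhaps the cells pack the dye into compartments and export it, although that idea is untested.

I don't need the explanation to choose a dye. Cal-520 AM gives clear cholinergic responses in fifth instar antennal lobe neurons cultured for a week or longer, and mine fit that description. I'll give them a 10 minute wash in L15 buffered with 10 mM HEPES to pH 7.3, then 90 minutes at 30 °C in the same medium with 8 µM Cal-520 AM.

After acetylcholine, each dish gets 5 µM calcimycin in medium containing calcium. A strong rise tells me the dye is reporting, without guaranteeing that I would see tiny transients, so my negative category will be "no detectable response". I'll order Cal-520 AM and calculate my percentage among the cells that answer the ionophore.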